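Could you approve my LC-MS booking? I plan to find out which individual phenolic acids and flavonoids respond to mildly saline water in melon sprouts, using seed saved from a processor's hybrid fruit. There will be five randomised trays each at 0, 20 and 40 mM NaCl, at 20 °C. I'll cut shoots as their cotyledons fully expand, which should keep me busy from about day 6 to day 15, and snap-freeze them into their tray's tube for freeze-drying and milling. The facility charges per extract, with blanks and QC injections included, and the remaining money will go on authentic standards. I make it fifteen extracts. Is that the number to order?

Three treatments with five trays each gives fifteen experimental units, and the tray is the right replicate. Seed saved from hybrid fruit will segregate, but random allocation and plenty of seedlings per tray should make that mostly noise. Repeated additions to a tube are also harmless provided it stays frozen.

The nine-day harvest window is harder to dismiss. Cutting at full cotyledon expansion matches appearance, but a shoot taken on day 15 has spent two and a half times as long in the treatment as one taken on day 6. Meanwhile it has been drawing down its reserves and accumulating salt, while its neighbours have used water, shaded it and then been removed. In segregating seed, slow sprouts may also be a genetically different subset. Phenolic metabolism is sensitive to all of these, so I would expect early and late shoots to differ, possibly by as much as mild salinity changes them.

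Does pooling average that away? It gives a valid figure for the whole crop, but you want to know which compounds respond. If salt delays sprouting, it changes the share of older shoots in each tube, which could look like a direct response. Equally, a compound that rises in early shoots and falls in late ones could look unchanged. I can't be sure either will happen at 40 mM, but the spread is wide enough to make it a real risk, and milling everything together is irreversible.

I would book thirty extracts. Collect an early and a late tube from each tray, using one cutoff fixed in advance for all treatments, say the end of day 10, and record each tube's shoot count and dry mass. You still have five replicates per treatment, with harvest period compared within trays, and you can recover the whole-tray values by weighting.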